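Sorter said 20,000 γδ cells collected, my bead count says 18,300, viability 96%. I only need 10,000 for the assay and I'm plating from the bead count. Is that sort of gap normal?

Yes, that's normal, and about 92% recovery is good. The sorter reports the events it deflected, and a few of those cells always miss the liquid, stick to the tube or die. A gap of that size is also within the ordinary error of a bead count.

Plating from the bead count is the right choice. Even if it includes dead cells, you have about 17,600 live ones, so take 57% of the suspension for your 10,000 and carry on.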